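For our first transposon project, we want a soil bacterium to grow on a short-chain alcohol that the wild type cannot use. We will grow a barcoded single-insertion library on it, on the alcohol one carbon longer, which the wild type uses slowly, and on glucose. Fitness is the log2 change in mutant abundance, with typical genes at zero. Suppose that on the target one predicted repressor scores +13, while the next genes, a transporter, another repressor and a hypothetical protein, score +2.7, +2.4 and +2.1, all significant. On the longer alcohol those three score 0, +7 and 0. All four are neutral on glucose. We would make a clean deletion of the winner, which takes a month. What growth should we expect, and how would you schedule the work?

A score of +13 invites the expectation that one deletion will give vigorous growth. That assumes the enrichment measures how well this mutation works alone, which has not been tested. The score is about 8,000-fold relative to typical mutants, and those probably barely divide. It could represent roughly thirteen doublings spread over a long incubation, so it establishes no growth rate.

The winner might instead carry a spontaneous second mutation that does the real work. Selection for a new ability strongly favours such events, but they would usually lift a single barcode, and landing in a repressor would be a coincidence. Feeding by neighbours is another possibility, although a mutant enriched this much probably forms a large part of the culture, leaving few helpers. Real derepression is the stronger explanation.

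Derepression may nevertheless open only part of the route. Using an alcohol requires both oxidation and assimilation of the product, and these can be regulated separately. The second repressor is informative here. Its +7 on the longer alcohol suggests that it restrains a limiting step for a closely related substrate, and its +2.4 on the target suggests that the same step matters there. That modest score was measured with the first repressor intact, so it could greatly understate the benefit once the main block is removed. A single-insertion library cannot reveal the combination. The transporter and hypothetical protein lack this support from the second alcohol and can wait. Neutrality on glucose suggests that neither repressor deletion will be costly.

The single deletion will probably grow on the target, but quite possibly slowly or after a long lag. The double deletion is the better bet for useful growth, though that is an inference, and discovering the need for it afterwards would cost another month.

Before ordering primers, confirm in the existing data that independent insertions in the winner rose together. Then start both repressor deletions at once, introduce the second construct into the first verified mutant immediately, and compare wild type, both singles and the double on the target.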